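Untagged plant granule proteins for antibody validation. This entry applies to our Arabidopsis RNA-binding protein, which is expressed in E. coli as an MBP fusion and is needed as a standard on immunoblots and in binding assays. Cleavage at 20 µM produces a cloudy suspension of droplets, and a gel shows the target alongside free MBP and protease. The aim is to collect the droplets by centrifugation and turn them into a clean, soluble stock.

1. Before committing the batch, screen arginine on condensates less than an hour old. Cleave aliquots at working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM at equal protein concentration, with high salt and glycerol in parallel. Salt alone is a gamble, because some condensates, including those of yeast Edc3 and Pat1, resist salt and glycerol yet dissolve in arginine. They also form below 1 µM, so modest dilution does little.

2. Examine each tube by microscopy, spin, and run a gel. Divide the target's supernatant band intensity by that from an equal unspun volume, and choose the lowest additive concentration giving nearly 1. Evidence for arginine is limited to imaging of a few yeast proteins, so this ratio is your guide. Use salt if it passes.

3. Confirm that a small pellet redissolves in the chosen buffer. A concentrated stock may need more additive than the screen suggests.

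4. Cleave the batch without additive, pellet promptly, rinse briefly and resuspend immediately in that buffer. Never park the digest or pellet overnight. Day-old condensates require more arginine, and fibrillar material may never come back. Do not add RNA to slow this aging, as it contaminates the stock.

5. Clarify, and keep all fractions until a gel locates the target, because anything undissolved will be in the pellet.

6. Include the additive in every later buffer, including column buffers, since its removal can restart condensation.

7. Check the stock that day for oligomer mass, aggregates and, ideally, binding against protein that never condensed. Loss of droplets does not establish correct folding. Compare two residual arginine levels, as it may weaken native contacts. For mass photometry, dilute at the last moment and match the arginine in blank and calibrants.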